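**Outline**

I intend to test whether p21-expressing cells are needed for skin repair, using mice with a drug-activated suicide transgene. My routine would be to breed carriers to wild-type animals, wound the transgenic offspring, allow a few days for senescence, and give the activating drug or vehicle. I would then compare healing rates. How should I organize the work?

**Comments**

Move the dose ahead of the wound, and verify cell loss. Your routine uses heterozygotes and late treatment, either of which could make useful cells look irrelevant. In young adult male p21-ATTAC mice, one pre-wound dose slows early closure in homozygotes but not significantly in heterozygotes. Treatment on day 3 changes nothing significantly through day 6. Outcomes vary by lab, and other lines may behave differently, so test yours.

For p21-ATTAC, give 2 mg/kg AP20187 or vehicle intraperitoneally 3 hours before surgery, then record closure on each of the first three days. Add homozygotes if available, and compare the size of the drug effect between genotypes directly. Reserve another full-sized cohort for p21 protein staining 24 hours after the injection. Count the dermis and epidermis separately, expecting a partial loss that may be confined to the dermis.

If no genotype depletes, troubleshoot group size, drug, dose, delivery and assay. Keep your breeding scheme if heterozygotes deplete clearly and match any homozygotes tested. If they deplete poorly, try homozygotes on that regimen and adopt them if depletion is clearly greater.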